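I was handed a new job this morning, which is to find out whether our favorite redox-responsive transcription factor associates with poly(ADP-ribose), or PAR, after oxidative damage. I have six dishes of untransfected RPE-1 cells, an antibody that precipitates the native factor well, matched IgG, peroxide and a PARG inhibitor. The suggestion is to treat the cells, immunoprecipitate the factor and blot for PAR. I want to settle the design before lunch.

Will there be any PAR to bring down? I would worry if I were overexpressing the factor, since an excess of a stress response protein such as CHD6 can suppress PAR production even with PARG blocked. But these cells are untransfected, so the factor is at its normal level and that concern does not apply. I will run the co-immunoprecipitation as suggested. I will treat with PARG inhibitor, with and without peroxide, lyse cold with PARP and PARG inhibitors, and precipitate with antibody or IgG. Then I will blot inputs and eluates for PAR and the factor.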